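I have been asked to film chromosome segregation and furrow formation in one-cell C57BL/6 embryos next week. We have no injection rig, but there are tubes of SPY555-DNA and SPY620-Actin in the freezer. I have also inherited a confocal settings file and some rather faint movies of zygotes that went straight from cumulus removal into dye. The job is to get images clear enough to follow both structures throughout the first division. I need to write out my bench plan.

Those earlier embryos still had their zonae, and that is the first thing I will change. I would have expected such small dyes to pass easily through a porous coat, yet taking it off reportedly gives far brighter zygotes. More dye or more laser could disturb the division, so removal comes before either.

My sequence will be as follows.

1. I will put a few cumulus-free zygotes at a time in acid Tyrode's, keep my eyes on them, and lift them out the moment the zona disappears.
2. I will rinse them at once through several KSOM drops, pipetting gently because they will be sticky and delicate.
3. I will stain for 1.5 hours in 500 µL KSOM with SPY555-DNA at 1:1,000 and SPY620-Actin at 1:2,000, at 37°C in humidified 5% CO₂. I will leave off the oil, which is said to make staining more consistent.
4. I will wash them into medium with both dyes at 1:1,500, move them to the imaging chamber in it, and add mineral oil last.

These amounts are starting values that nobody has shown to be optimal.

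I cannot trust the inherited settings, since they were chosen on intact embryos and could saturate mine while delivering needless light. I will set exposure on a stripped pilot group, leaving room for the chromosomes to brighten as they condense.

The claimed improvement rests on one laboratory's qualitative observation, and it might come from the acid itself. To check it, I will stain intact and stripped siblings together and image them at identical, unsaturated settings. In each channel, gain = (stripped intensity − background) / (intact intensity − background).

Finally, I will follow mitotic timing and cleavage in unstained embryos, both intact and stripped, so I can tell acid damage from harm done by dye or light.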